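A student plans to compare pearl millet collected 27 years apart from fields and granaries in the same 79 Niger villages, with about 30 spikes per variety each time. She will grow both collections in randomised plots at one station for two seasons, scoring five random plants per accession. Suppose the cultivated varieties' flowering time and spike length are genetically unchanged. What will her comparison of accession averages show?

I start in the farmer's field, because what ends up in the average is whatever grows from the collected seed. Niger's millet fields also contain weedy forms, the shibras, which tend to flower earlier and bear shorter spikes. If the recent lots carried more of them, an unchanged crop could appear to have shifted.

How would they get in? She has spikes, about 30 per variety, and shibra spikes are recognisable and tend to shatter, so most get left behind at harvest or collection. Their pollen does get through, however. Millet outcrosses, so a good cultivated spike can carry seed that grows into weedy or intermediate plants. Threshing keeps that seed, sowing carries it into the plots, and choosing five plants at random admits it roughly in proportion to its frequency.

What matters is therefore the difference in frequency between dates. If weedy plants flower roughly ten days earlier, a three-day shift needs an excess of about 30 percentage points. A difference of a few points gives only a fraction of a day, and about one or two percent in spike length if their spikes are half as long. Individual lots could differ greatly, but I see no reason for a large, one-directional excess across the same 79 villages sampled the same way.

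Next I consider what storage removes. Some older seed may die or emerge slowly, but losses would have to be heavy and tied to adult traits to move the mean much. With properly stored seed, I expect little of an emergence lag to matter by flowering.

I therefore expect the two collections to show essentially the same average flowering time and spike length, with scatter among accessions and shared seasonal shifts. Noting weedy plants as she scores will let her confirm that the means agree with and without them.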